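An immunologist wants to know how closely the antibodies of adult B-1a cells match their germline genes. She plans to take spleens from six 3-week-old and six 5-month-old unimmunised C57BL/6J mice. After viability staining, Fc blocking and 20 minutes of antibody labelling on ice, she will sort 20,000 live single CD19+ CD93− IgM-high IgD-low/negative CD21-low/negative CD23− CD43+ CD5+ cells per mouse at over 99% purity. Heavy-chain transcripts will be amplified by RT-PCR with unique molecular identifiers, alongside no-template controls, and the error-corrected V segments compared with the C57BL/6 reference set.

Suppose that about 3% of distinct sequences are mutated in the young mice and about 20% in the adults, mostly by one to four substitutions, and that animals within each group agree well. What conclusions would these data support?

A few substitutions per sequence could be technical, so the first question is whether error could create this difference. Molecular identifiers remove most PCR and sequencing errors. Reverse-transcription errors survive, but they should affect both ages equally, so the 3% in young mice sets a rough ceiling on the background. Inherited differences from the reference would also appear in both groups. Contaminants number fewer than 200 cells per sort, and many would be unmutated naive B cells, making them an implausible source of the increase.

The rise to 20%, consistent across mice, is therefore best explained by somatic mutation. The data do not distinguish continuing mutation from the selective expansion or recruitment of mutated clones, and they do not establish affinity maturation.

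Splenic B-1a heavy-chain V segments are thus almost entirely germline at three weeks, and the repertoire accumulates mutations with age, even without immunisation. At five months, about four-fifths of distinct sequences still match the germline, while one-fifth are lightly mutated and mostly remain roughly 99% identical to it.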